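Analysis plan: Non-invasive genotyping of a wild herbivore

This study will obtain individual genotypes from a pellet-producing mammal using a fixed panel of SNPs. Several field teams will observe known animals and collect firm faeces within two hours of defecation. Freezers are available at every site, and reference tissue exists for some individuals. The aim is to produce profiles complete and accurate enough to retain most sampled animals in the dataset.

Primary approach. DNA will come from a lysis buffer wash made by shaking each pellet at collection, before any freezing. This choice is expected to matter most. Although host cells lie on the exterior, shaving that layer from frozen pellets can leave most loci without a call. Washing can bring completeness near that of tissue, probably by sampling the full surface while carrying over little plant matter or inhibitor.

Pilot. Support for washing is limited to one species and kit, a humid climate and immediate freezing, and equivalence to tissue is unproven. We will therefore genotype pilot washes, comparing shaking times and forces on pellets from the same individuals. All teams will adopt the selected settings. Aged, desiccated or soft faeces and unfrozen storage will require separate validation.

Collection. Tubes will allow free movement of a pellet and contain the kit's starting buffer volume, which is 800 µL of CD1 for PowerFecal Pro. Collectors will add one pellet without delay, close the tube, shake without fragmenting the pellet, and then remove it. Passive soaking will count as a protocol deviation because it gives little benefit.

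Storage and extraction. Washes will be kept cold, frozen at −20°C at the earliest opportunity, shipped frozen and processed within one month. The liquid will enter the kit's first step directly. Extraction will include one hour at 65°C and seven minutes of maximum-speed vortexing, with the 100 µL eluate reduced to 50 µL.

Outcomes. Sample quality will be defined as missingness = uncalled loci / panel loci. We will fix a threshold beforehand and report the proportion passing, the mean and the poorest samples. Total DNA will not determine acceptance, since it includes dietary and microbial material. Accuracy will be assessed separately as agreement with replicate pellets or tissue at jointly called loci.

Contingencies. Teams unable to wash will swab fresh pellets, accepting some severe failures, or preserve them in ethanol. For ethanol samples, we will withdraw the pellet, centrifuge the liquid and extract the sediment.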